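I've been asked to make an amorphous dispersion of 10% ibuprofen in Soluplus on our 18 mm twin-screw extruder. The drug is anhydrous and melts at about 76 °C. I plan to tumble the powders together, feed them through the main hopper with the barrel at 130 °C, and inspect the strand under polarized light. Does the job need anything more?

Feed order would matter if I were counting on a hydrate to disperse far below the drug's melting point. Carbamazepine dihydrate does that when kneaded into molten polymer, and in practice loses the benefit when preblended. But my ibuprofen has no crystal water, and the barrel is more than 50 °C above its melting point. It mixes with Soluplus and tolerates a brief pass at that temperature. Melting will remove its crystals whatever their size, so a second feeder buys me nothing. I'll preblend and run the usual microscopy and assay.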